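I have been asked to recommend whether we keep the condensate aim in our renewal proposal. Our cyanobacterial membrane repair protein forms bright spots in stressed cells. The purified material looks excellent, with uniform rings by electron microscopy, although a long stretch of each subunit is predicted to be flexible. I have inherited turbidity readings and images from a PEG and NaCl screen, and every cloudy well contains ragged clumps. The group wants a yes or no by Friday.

I cannot say no yet, because that screen only tested rings. Assembly may lock up the flexible stretch, leaving PEG to clump intact particles whose subunits could have formed droplets.

I need to take the rings apart first. I will titrate urea and pick the lowest concentration at which light scattering shows dissociation while circular dichroism shows a surviving core. Some helix loss is expected, but if the core goes first, this route is closed.

Suppose the answer is 3 M. I will premix 64 µM protein in 4 M urea, then add an equal volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, both buffered. That keeps 3 M in the well, so the rings should stay apart. After fifteen minutes I will image it beside protein in buffer, in urea alone, and in PEG with salt.

I also want an assembly-defective mutant, since droplets without urea would argue against a denaturation artifact. My advice is to keep the aim provisionally. Even droplets would leave the cellular spots needing their own test.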